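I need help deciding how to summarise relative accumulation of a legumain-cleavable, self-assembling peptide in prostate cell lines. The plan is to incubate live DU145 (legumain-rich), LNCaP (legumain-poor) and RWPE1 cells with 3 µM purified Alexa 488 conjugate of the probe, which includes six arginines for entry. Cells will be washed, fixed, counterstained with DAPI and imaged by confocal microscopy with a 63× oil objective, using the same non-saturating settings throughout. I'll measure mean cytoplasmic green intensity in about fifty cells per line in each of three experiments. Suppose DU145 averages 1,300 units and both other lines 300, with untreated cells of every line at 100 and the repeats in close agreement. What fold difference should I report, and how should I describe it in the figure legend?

Let's start with what the detector counts, which is Alexa 488 emission plus autofluorescence and instrument offset. Untreated cells put that background at 100, so we have 1,200 units of probe signal in DU145 and 200 in each other line. Dividing the raw values would give 4.3 and understate the contrast.

Could the dye itself be responsible? We have a purified conjugate, and free Alexa 488 is charged, hydrophilic and readily washed away. It would have to be retained heavily and selectively by DU145 to explain an extra 1,000 units, which is unlikely.

Next, suppose there were no assembly at all. We would still expect some signal from arginine-driven uptake, and that could differ between lines. Fixation can also redistribute such peptides, while close packing can quench their dye. These effects limit how literally we can convert brightness into peptide amount or assembly, but they don't alter the measured fluorescence ratio. A non-cleavable probe or legumain inhibitor would establish the mechanism.

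So we report six-fold, from (1,300 − 100)/(300 − 100), calculating the ratio within each experiment to show its spread. The legend could read: “Background-subtracted mean cytoplasmic Alexa 488 fluorescence was approximately six-fold higher in DU145 than in LNCaP or RWPE1 cells after incubation with 3 µM probe, washing and fixation. Images were acquired with identical non-saturating settings, and the mean of untreated cells of each line was subtracted. Data are mean ± SD of three independent experiments, with about 50 cells per line in each.”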